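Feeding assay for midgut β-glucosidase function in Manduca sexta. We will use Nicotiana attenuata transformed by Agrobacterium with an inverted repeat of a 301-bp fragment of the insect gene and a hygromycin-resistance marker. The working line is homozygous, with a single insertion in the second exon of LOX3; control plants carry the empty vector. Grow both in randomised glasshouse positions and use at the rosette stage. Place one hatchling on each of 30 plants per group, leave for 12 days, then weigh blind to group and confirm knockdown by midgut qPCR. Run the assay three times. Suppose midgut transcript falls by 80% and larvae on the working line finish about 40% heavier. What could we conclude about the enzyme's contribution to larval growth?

Let's draw the two diets side by side. We want them to differ only in the double-stranded RNA, so we should ask whether transformation has changed the leaf. The empty vector covers the marker and the general effects of transformation, but it doesn't cover where our construct landed.

Ours sits in the second exon of LOX3, and the line is homozygous, so both copies are very probably disrupted. In Nicotiana attenuata, LOX3 is the lipoxygenase that supplies wound-induced jasmonate synthesis. Jasmonate in turn drives the production of nicotine, trypsin protease inhibitors and diterpene glycosides. Our working line should therefore mount a much weaker defence when chewed, even if the rosettes look normal.

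Could that give us 40% heavier larvae? Easily. Manduca grows substantially faster on jasmonate-deficient plants, and twelve days of feeding gives that advantage plenty of time to compound. The direction is also exactly what we would predict. Worse, lower glycoside levels could change how much the β-glucosidase matters, so we can't treat the plant effect as a fixed amount to subtract. The qPCR shows that the transcript fell, but not that this caused the growth, and three runs with the same line simply repeat the confound.

So we can conclude that larvae grow better on this line, but we can't assign any of that gain to the enzyme. The likeliest explanation is weakened plant defence from losing LOX3, and silencing could be helping, doing nothing or imposing a hidden cost. We should repeat the assay with at least two independent lines whose insertions avoid genes, checking that their induced jasmonate and defence compounds match the empty-vector plants, and confirming that midgut enzyme activity falls. If we must keep this line, its proper control is a LOX3-null plant without the hairpin, though that only tests the enzyme on a poorly defended diet.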